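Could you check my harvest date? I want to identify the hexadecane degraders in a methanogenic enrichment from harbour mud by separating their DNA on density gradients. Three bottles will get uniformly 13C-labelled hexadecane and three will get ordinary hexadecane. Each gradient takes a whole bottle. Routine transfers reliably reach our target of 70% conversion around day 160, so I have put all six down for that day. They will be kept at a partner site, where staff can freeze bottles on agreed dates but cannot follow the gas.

Spread the dates out. Although carbon isotope effects are normally small, methanogenic cultures can consume fully labelled hexadecane many weeks late, so day 160 could give you too little heavy DNA.

Freeze one control each on days 144, 160 and 184, and one labelled bottle each on days 168, 224 and 272. The earliest labelled bottle covers the chance of no delay. These dates are judgements, since the lag is uncertain. Before extracting DNA, measure methane or remaining hexadecane in every bottle, then pair labelled bottles with controls by conversion, whatever their ages.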